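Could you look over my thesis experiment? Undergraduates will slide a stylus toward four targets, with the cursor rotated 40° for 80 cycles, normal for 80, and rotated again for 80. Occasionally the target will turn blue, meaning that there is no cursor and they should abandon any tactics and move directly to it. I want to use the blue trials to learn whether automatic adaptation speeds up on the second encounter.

Replace the blue trials. Switching is imperfect, and students will aim much farther off target early in relearning, so leftover aiming can make unchanged or weakened adaptation look faster.

Have them report their aim before every reach in both exposures, always trying to hit the target, and subtract that report from hand angle. Finish each exposure with ten no-feedback cycles aimed straight at the target, after matched pauses.

Also add a group whose first rotation follows equally long normal-cursor practice. Washout feedback itself dampens adaptation, so judge any decline against them.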